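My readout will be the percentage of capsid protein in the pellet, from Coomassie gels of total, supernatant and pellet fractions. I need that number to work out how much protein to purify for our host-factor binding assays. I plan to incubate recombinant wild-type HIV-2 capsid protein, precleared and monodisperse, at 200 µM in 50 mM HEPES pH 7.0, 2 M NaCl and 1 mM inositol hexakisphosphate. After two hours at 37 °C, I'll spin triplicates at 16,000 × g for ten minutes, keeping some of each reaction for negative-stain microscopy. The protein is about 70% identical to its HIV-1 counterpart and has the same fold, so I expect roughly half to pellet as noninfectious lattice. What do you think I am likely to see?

Let's start with the amounts. At about 26 kDa, 200 µM is roughly 5 mg/mL, so Coomassie detection is easy, and HIV-1 capsid protein would readily form tubes at that concentration in high salt. You have at most 33 µM of hexamers, so 1 mM inositol hexakisphosphate won't run out. Its binding is electrostatic, though, and 2 M NaCl should weaken it considerably, so we can't assume the two assembly promoters add together.

Does the HIV-1 yield carry over? Seventy percent identity leaves about seventy changed residues, and assembly depends on weak contacts repeated many times. A change of just 1.4 kcal/mol per subunit shifts the threshold concentration about tenfold, and nucleation can be more sensitive still. Getting half to assemble needs a threshold near 100 µM, so merely doubling that would leave almost nothing. Small differences also change curvature, which decides whether you get long tubes, cones or little closed shells. The shared fold settles none of this, and monodispersity only tells us that you start without aggregates.

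Now, what can that spin collect? Ten minutes at 16,000 × g moves a 100 S particle about a millimetre in water, and less in dense, viscous salt solution. To clear several millimetres you need many hundreds of svedbergs, which means long tubes, large assemblies or clumps. A 60-subunit shell, around 1.5 MDa and perhaps 35 S, would move only about 0.2 mm. So even complete assembly into small shells would look like failure on your gel. Conversely, salted-out protein would pellet without being lattice, although your microscopy should recognise that.

Your estimate therefore needs HIV-2 protein both to assemble efficiently and to make large structures, and neither follows from the homology. My expectation is a faint pellet, well below half, with most protein in the supernatant as unassembled material or small particles. Abundant tubes remain possible, but I wouldn't budget on them.

I'd run these triplicates at small scale before sizing the purification, taking your microscopy samples before the spin. Add one step by respinning the supernatant at about 100,000 × g for an hour, to separate small assemblies from free protein. Then calculate your needs from the measured lattice recovery under the spin your binding assay will use.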